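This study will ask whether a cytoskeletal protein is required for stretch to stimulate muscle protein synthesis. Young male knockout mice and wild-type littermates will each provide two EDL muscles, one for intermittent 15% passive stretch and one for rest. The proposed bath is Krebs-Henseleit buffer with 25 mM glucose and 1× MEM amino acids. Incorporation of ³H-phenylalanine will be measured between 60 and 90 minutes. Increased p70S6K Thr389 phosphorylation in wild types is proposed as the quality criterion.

The proposed bath is one in which normal EDL shows stretch-induced Thr389 phosphorylation without a detectable increase in synthesis. The study could therefore meet its quality criterion while having no wild-type response against which to judge the knockout.

**Incubation.** All muscles will instead be held in high-glucose DMEM, where stretch increases both measures. The medium will be maintained at 37 °C with 95% O₂ and 5% CO₂ and exchanged every 30 minutes. Tracer and total phenylalanine will be equal across groups.

**Validation.** The criterion will be a clear increase in incorporation in stretched wild-type muscles over their resting partners. If it is not met, the genotype comparison will be considered inconclusive, and stretch delivery, viability, labeling and sample size will be examined. Phosphorylation will be a secondary outcome, also collected in DMEM.

**Primary comparison.** Each mouse will contribute one value, its stretched incorporation minus its resting incorporation. Once wild types have met the criterion, we will test the protein's contribution by comparing these values between genotypes, reporting the difference with a 95% confidence interval.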